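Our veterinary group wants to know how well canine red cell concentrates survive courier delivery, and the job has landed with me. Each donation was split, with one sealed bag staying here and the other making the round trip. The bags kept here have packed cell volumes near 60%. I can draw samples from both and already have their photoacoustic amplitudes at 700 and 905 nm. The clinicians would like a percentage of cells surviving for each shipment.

Nothing escaped the bags, so it is tempting to assume that a hemoglobin signal cannot reveal survival. But concentrated human blood loses near-infrared apparent hemoglobin roughly in step with lysis, despite keeping all its pigment. Dog blood may do likewise. Even the human evidence is narrow, and my species and concentration differ, so calibration comes first.

I'll fully lyse and clarify some of each home bag, then combine it with untouched cells to represent 0, 10, 20 and 30% lysis. An independent assay must show that clarification removed no hemoglobin.

Holding geometry constant, I'll scale amplitudes by fluence and gain and solve Pi = εHb(λi)·a + εHbO2(λi)·b at both wavelengths, with ε the extinction coefficients. Calling a + b the apparent hemoglobin T, my provisional surviving fraction is T(shipped)/T(home), and lysis is one minus that. Plotting estimated against known lysis gives my correction.

Pairing matters, because a thinner donation would otherwise look damaged. I also need a detection limit from replicates. Losses around 5% could vanish in noise, so mild damage will need a supernatant hemoglobin assay.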